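Measuring chromium inside cultured lung cells is meant to establish the burden that a chromate treatment delivers. After weeks of fresh doses, that burden can sit well below its first-day value, even though growth is reduced. Nobody knows why. The wider point is that repeating a treatment need not sustain its initial effect, and one persisting sign cannot certify another.

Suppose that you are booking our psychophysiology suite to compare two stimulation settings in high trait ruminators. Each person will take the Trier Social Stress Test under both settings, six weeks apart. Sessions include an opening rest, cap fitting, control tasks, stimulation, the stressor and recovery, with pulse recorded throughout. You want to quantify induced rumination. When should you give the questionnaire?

The return visit is your fresh dose. Rumination, like the chromium burden, needs measuring directly, because pulse, like reduced growth, can go on showing an effect. Reliable increases over an early resting score can shrink from about two-fifths of participants to hardly any, and roughly a third may end reliably lower. You could wrongly attribute that to whichever setting came second.

There is also a complication particular to these sessions: scores can fall before the stressor, masking a subsequent rise.

We recommend giving the questionnaire after the opening rest, immediately before the stressor and after a matched recovery rest. Retain the first rating, since the middle one doesn't follow rest. Before deciding that the response vanished or reversed, count reliable increases, decreases and unchanged scores against each baseline, separately for each visit.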